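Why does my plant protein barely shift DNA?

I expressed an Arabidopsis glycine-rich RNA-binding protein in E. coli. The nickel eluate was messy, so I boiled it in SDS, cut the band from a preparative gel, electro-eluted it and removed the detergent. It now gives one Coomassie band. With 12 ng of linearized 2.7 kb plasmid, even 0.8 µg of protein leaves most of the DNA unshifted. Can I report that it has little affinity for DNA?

Not yet. Bacterial RNA can stay with a protein through boiling, SDS-PAGE and electro-elution, and Coomassie won't reveal it. It can suppress your shift, probably by covering the binding surface.

Split your stock. Incubate half for 30 minutes at 37°C with RNases A and T1, starting at 0.5 and 20 units per 500 ng protein and settling on the lowest effective dose. Give the other half buffer. Avoid DNase, since carryover would destroy your probe.

Digestion can leave RNA bound or precipitate the protein, so spin the sample and check that the protein remains in the supernatant. Look for no RNA on stained agarose and an A260/280 around 0.5–0.7 after removing digestion products. If either problem occurs, try anion exchange or on-column 4–8 M urea washes with refolding, although their effect on DNA binding is untested.

Now titrate both halves side by side. Include DNA alone, DNA with each carried-over RNase concentration (RNase A can bind DNA), and both halves without probe (co-purified DNA can imitate a shift). Believe binding if free probe disappears as protein increases and no control reproduces the shifted band.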